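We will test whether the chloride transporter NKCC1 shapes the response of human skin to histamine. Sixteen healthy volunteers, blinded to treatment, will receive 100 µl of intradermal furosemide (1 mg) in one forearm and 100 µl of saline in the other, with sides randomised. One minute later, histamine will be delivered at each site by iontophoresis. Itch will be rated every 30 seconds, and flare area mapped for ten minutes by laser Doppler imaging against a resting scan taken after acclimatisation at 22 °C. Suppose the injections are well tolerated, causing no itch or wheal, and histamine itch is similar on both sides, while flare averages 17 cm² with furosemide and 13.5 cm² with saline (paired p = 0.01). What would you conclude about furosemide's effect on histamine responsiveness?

Flare is 3.5 cm² larger with furosemide, an increase of about a quarter, while itch is similar. The paired design and randomised sides deal with individual and arm differences, and acclimatisation limits temperature drift. Chance is not an attractive explanation at p = 0.01. Needle trauma and injected volume are matched by the saline injection.

What the scan measures, though, is the area where perfusion exceeds its resting level. Both the injection and histamine come after that reference, so any blood flow caused by the injected solution is counted as histamine flare. No site receives furosemide without histamine, and one minute is too short to assume that an injection response has settled.

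The dose makes this a real concern. One milligram in 100 µl is about 30 mM, far above what NKCC1 inhibition requires, and furosemide can relax vascular smooth muscle. Direct dilation might remain near the bleb, well inside a flare of this size. However, injectable furosemide is usually alkaline, and chemical stimulation of nerve endings could spread vasodilation through an axon reflex. Treating the flares as circles, the whole difference amounts to only about 2.5 mm of radius, so a modest added signal could push the margin over threshold.

The absence of itch and wheal argues against substantial mast cell activation by the injection, but perfusion can rise without either. Results differ between labs on whether injections like these cause such a flare of their own. Similar histamine itch gives no support to general sensitisation, although it cannot exclude a selective vascular effect. The larger flare is therefore compatible with an unchanged histamine response added to a response to the injection.

I would conclude that the furosemide injection followed by histamine produces a larger hyperaemic area, without claiming increased histamine responsiveness or a role for NKCC1. The one check I would add is the same pair of injections followed by histamine-free iontophoresis, imaged on the same schedule. I am confident that the present design leaves the attribution open, though much less sure how much the injection itself contributes.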